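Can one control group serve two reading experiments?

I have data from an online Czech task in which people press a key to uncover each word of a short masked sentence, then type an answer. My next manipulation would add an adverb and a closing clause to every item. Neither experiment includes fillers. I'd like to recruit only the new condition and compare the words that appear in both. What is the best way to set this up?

Collect a new baseline at the same time as your new condition. In online Czech self-paced reading with typed responses, lengthened-sentence groups spend about a quarter less time on identical words than short-sentence groups. With recycled controls, that gap would pass for your effect.

To choose the baseline, run a pilot that randomizes readers to short or long sentences without your manipulation, holding everything else constant. Model shared-word log times by length, standardized trial and their interaction, with participant and item random effects. Exclude words that end either version or directly follow insertions, and don't subtract individual baseline speeds. Unless the confidence interval excludes a gap that matters, first try controls matched in total length.

A commenter asked, "How much can I trust matching? What if the groups still differ?"

The answerer replied, "It hasn't been shown to remove this particular gap, which is why I call it a first try. Still, equal-length conditions randomized together and compared at the same position need no length correction. If an unexpected difference remains, check assignment, dropout, questions and display settings. Fix any mismatch and rerun. If they are sound, report the difference as a contrast between your conditions."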